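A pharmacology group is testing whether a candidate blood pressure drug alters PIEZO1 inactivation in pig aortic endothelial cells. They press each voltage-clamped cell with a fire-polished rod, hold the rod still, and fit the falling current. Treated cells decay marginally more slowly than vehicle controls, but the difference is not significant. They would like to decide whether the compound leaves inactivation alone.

Begin with what closes the channels. As a rough model, the decay rate is the inactivation rate plus a deactivation rate caused by the fading stimulus. The second term probably matters here, because a cell relaxes under a motionless rod within tens of milliseconds. If the terms start equal, halving inactivation lengthens the time constant by only a third. Extra cells cannot remove that bias.

It follows that even this negative result needs a sustained stimulus. Use cell-attached pressure clamp at −60 mV in a high-potassium bath, with drug or vehicle. Apply 500 ms suction steps, find three near-saturating pressures, and average peak divided by end current across them. A lower ratio suggests impaired inactivation.

Since patches adapt too, divide the peak at −60 mmHg immediately after 500 ms at −20 mmHg by a rested peak. Call inactivation unaffected only if both measures match vehicle.

Deactivation's share is inferred, and findings are mixed, so check in these cells whether poking and suction give different drug effects.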